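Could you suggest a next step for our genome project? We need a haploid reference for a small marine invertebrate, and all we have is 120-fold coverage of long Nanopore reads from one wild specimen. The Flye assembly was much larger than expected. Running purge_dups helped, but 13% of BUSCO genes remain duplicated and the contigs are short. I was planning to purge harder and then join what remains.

Your contigs probably break where divergent haplotypes fork the graph, and harder purging cannot repair that. Use the flagged haplotigs to remove reads, then rebuild. Half your coverage should still assemble.

1. Note size, N50, and BUSCO completeness and duplication.
2. Align your current reads to the unpurged assembly with LAST and last-split.
3. Drop reads placed mostly on flagged haplotigs. Keep everything else, including unaligned reads.
4. Run Flye from scratch on what remains.
5. Rerun purge_dups with cutoffs from the new depth histogram, since correctly filtered regions now also sit near half depth.
6. Repeat until nothing is flagged, saving each assembly.

Choose the round that best balances contiguity against duplication without appreciable loss of completeness. An early round may win. Confirm that the original reads map at mostly full depth, then polish. The reference will be a mosaic of the two haplotypes.

The evidence for this is thin, and the majority rule for split reads is untested, so check that you have beaten your once-purged assembly.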